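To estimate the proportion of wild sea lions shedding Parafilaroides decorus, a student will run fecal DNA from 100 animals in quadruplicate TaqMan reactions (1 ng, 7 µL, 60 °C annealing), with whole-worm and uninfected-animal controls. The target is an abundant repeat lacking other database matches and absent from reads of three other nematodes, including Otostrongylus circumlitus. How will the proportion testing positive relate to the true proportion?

My first question is whether 1 ng of mostly bacterial and host DNA holds enough worm. For a single-copy target I'd worry, but each larva has hundreds of cells, each carrying many copies of this repeat. Provided extraction breaks the larvae open, even a fraction of one genome can amplify, and the small input also limits inhibitors. Misses should mainly involve very light shedders.

Could something else amplify? An unsequenced relative might share the repeat, but it would need to match both primers and the probe and be common in these animals. Repeats diverge quickly, and absence from Otostrongylus, the obvious competing lungworm, is reassuring.

I also consider larvae passing through in prey, since fish are the intermediate hosts. To inflate the estimate appreciably, many non-shedding animals would need to have just eaten infected fish. That meal is also how they become infected, and transient DNA should be scant beside the output of an established infection, so I expect few such cases.

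With clean controls, I'd expect the proportion testing positive to be close to the true proportion shedding, perhaps slightly lower because of the lightest infections.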